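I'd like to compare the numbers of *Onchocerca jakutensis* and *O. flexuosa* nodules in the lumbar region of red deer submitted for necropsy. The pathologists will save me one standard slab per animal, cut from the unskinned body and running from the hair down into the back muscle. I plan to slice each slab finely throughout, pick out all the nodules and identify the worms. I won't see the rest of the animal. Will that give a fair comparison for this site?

Yes. These comparisons go wrong when the material is a removed hide. Skinning is seen to take *O. jakutensis* nodules with the skin and leave *O. flexuosa* nodules on the carcass, although that is an observation without counts behind it. Your slabs come from unskinned bodies and extend into muscle, so skin, loose tissue and fascia all reach your bench together. Whatever makes the species part company at skinning, it has had no chance to act.

Slice the slabs as you propose, and give each nodule its own labelled tube. Release the worms at 58 °C using 10% v/v subtilisin solution, pH 8.0, containing 2 drops of Mollescal-C per 10 ml, and look at the small nodules after 2 hours. Transfer the worms to 70% ethanol, identify them by microscopy and confirm them with nd5 sequences.

Tell the pathologists that the slabs are suitable as offered, and compare the two species as nodules per lumbar slab.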